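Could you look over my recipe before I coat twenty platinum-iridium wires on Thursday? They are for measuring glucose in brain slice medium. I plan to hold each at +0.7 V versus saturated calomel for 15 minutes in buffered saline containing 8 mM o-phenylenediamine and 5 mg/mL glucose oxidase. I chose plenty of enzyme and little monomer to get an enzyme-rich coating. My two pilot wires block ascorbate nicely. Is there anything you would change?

Raise the monomer to 300 mM and cut the enzyme to 1 mg/mL. A higher enzyme-to-monomer ratio does not predict better loading. Dilute monomer can trap so little active enzyme that sensitivity falls tens of times, whereas this enzyme reduction should cost little or nothing. Your ascorbate test cannot reveal the loss, because the film seals either way. Findings differ between laboratories, so first calibrate glucose on several wires from each recipe. Keep whichever gives the lower ratio of ascorbate current to glucose current at your medium's concentrations.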